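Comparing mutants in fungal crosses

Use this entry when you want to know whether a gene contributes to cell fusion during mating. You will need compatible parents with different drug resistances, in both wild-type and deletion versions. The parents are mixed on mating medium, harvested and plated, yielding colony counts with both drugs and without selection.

1. Determine when nuclei fuse, using differently colored parental nuclei. Demand both colors in one nucleus, because unisexual growth also yields monokaryons. Where karyogamy is early, blocking it can impair outgrowth even in fungi capable of forming dikaryons.
2. Set up crosses with zero, one and two mutant parents, because a normal partner may not compensate.
3. Include three- to fourfold heavier platings for mutants blocked in early karyogamy. This allowance comes from kar5 in a few C. deneoformans backgrounds, so confirm it with pilot dilutions.
4. Compute R = mutant frequency / wild-type frequency, using dilution-corrected double-resistant colonies over total colonies. Record it as recovery, since it combines fusion with outgrowth.
5. Always image before declaring a fusion defect, because this separates the two. With one parent fluorescent, score about 100 joined pairs at 24 hours for shared signal. Compute F = mutant fused fraction / wild-type fused fraction.
6. Read low F as defective fusion, and low R with normal F as probable loss afterward. Follow single products to confirm, since neither measure observes arrest or death.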